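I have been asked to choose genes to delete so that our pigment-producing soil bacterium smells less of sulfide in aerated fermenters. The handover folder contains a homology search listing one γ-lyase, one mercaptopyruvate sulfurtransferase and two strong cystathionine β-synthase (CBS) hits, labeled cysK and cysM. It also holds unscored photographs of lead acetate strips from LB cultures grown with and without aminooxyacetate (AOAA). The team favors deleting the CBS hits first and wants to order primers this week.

Those labels, cysK and cysM, denote cysteine synthases. They resemble CBS, but they combine sulfide with O-acetylserine. Since release equals production minus consumption, deleting them could make the smell worse.

That changes how I should score the photographs. AOAA attacks pyridoxal phosphate, which these enzymes also use, so I expect darker strips if another enzyme keeps supplying sulfide. I can't assume that LB makes the sink irrelevant. If the controls are already black, I'll repeat the assay with and without 50 μM AOAA, using 2% lead acetate strips for about 20 hours, keeping controls below saturation and normalizing to cell density.

The γ-lyase is my provisional deletion target. A large drop with 7.5 mM propargylglycine would support that choice.

Evidence for the AOAA rise comes from one species, and CysK inhibition is inferred, so I'll build a cysK mutant purely as a check. It should release more sulfide, respond little to AOAA and return to normal when complemented. Meanwhile, I'll recommend keeping both cysteine synthases in the production strain.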